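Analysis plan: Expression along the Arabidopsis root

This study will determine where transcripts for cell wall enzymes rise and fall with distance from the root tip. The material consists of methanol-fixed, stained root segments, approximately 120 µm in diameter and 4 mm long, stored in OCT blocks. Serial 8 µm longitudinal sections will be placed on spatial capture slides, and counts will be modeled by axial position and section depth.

Standard practice aligns the block face with the blade, but a root frozen just 1° off that plane loses over half its full-length sections, and depth becomes confounded with axial position. We will therefore re-embed each root on OCT already sectioned flat on the chuck. Roots will be freed of old medium while cold, laid in contact from end to end, covered with chilled OCT and frozen promptly. Head angle and chuck rotation will remain unchanged. Because this is unvalidated for roots, we will first check RNA integrity against conventionally embedded spares.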